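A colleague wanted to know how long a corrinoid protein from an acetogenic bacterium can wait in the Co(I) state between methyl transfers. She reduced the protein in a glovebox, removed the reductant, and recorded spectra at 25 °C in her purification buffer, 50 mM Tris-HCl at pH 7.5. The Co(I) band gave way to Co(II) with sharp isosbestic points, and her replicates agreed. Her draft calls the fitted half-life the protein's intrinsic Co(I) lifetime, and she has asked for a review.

The measurement describes this protein in Tris, and the word "intrinsic" needs more support. In the photoreceptor CarH, anaerobic Co(I) decays to Co(II) faster in Tris than in phosphate. A buffer-dependent decay can give excellent isosbestic points and will recur in every replicate, so neither check would expose it. The most valuable addition is a second buffer.

1. Exchange part of the protein thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable but unoptimised recipe. Dilution is insufficient, since a tenfold dilution leaves 5 mM Tris. If phosphate precipitates a required metal, screen other buffers.
2. Run the phosphate and Tris samples together, matching pH, ionic strength, temperature, degassing, light exposure and reductant removal.
3. Follow Co(I) loss near 388 nm and Co(II) growth near 475 nm, checking the band positions for this protein. If the decay is exponential, fit A(t) = A∞ + ΔA·exp(−kt) and calculate the half-life as ln(2)/k.
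4. If the rates differ, add increasing amounts of Tris to the phosphate sample. A rate that rises with concentration implicates the Tris, although it does not separate direct reaction from impurities or effects on the protein.
5. Freeze samples at intervals for EPR. Co(I) is silent, so the Co(II) signal should grow as the Co(I) band falls.
6. Look for a superoxo EPR signal or Co(III) absorbance near 352–359 nm before blaming air. Persistent Co(II) argues against a substantial leak, but cannot exclude trace oxygen.

She should report each half-life with its buffer, concentration, pH and temperature, and treat even the longer one as a lower bound on what the protein can sustain. The evidence for this effect comes from CarH and only two buffers. Her protein may behave differently, and no correction factor can replace her own comparison.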